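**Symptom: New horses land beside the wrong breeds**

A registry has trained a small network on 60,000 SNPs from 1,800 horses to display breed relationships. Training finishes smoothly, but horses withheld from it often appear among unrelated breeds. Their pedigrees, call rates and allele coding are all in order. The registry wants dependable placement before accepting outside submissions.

**Likely cause:** Contrastive pairs are usually made by masking markers, which leaves all visible genotypes trustworthy and may let the encoder recognize horses without learning ancestry. Although that explanation is unconfirmed, masking alone can give roughly four times the error obtainable with flipped alleles. Turning up the masking is unlikely to repair it.

**Fix:** Inspect the pair generator. If it only hides calls, insert a flipping stage ahead of it and retrain. Whenever a view is generated, choose its flip rate uniformly between zero and 0.99. At that rate, replace 0 or 2 with 1, and replace 1 with 0 or 2, evenly split. Altered calls must look like ordinary ones. Keep the high ceiling even though no real array is so inaccurate. Retain masking as a secondary stage, with a separate draw over the same range and its own one-hot state.

**Confirm:** Train the old and new versions under several seeds, and label withheld horses from their three closest training horses. Regard a one-point gain as inconclusive. The benefit may differ for sparse panels or barely distinct breeds.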